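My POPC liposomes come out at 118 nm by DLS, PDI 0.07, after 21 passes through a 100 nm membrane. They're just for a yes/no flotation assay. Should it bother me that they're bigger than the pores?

No, 118 nm is a normal result for POPC through a 100 nm membrane, and a PDI of 0.07 means a nicely narrow distribution. Fluid vesicles deform as they squeeze through the pores, so they can emerge slightly wider than them. DLS also weights its average towards the larger particles because they scatter more light.

Go ahead and use them for flotation. Keep them at 4 °C, don't freeze them, and aim to use them within a week. Include a protein-only gradient, so you know that anything in the top fraction needed the liposomes to get there.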